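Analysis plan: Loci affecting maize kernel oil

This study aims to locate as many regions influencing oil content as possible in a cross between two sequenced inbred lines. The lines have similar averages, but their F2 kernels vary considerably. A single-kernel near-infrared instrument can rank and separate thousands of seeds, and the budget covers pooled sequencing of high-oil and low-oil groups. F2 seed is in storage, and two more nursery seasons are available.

Both seasons will be used for random intermating of several hundred plants without selection for oil. Kernels will be ranked only afterward.

The reason is that F2 chromosomes retain long parental stretches in which favorable and unfavorable alleles can offset each other. A locus of effect a beside one of effect b appears as a + b(1 − 2R), where R is the recombinant fraction. Two additional generations roughly double R for close pairs, and thus double the visible effect of equal, opposing alleles. Using those seasons for selection would mainly favor stretches with large net effects.

We will sequence seedlings from each 5% tail, along with two randomly drawn control pools. Each variant's allele-by-pool G statistic will carry the sign of its frequency difference and be smoothed over a window suited to maize recombination. Positive and negative peaks will be reported at a threshold where control calls number at most 10% of experimental calls.

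Support comes from yeast, is indirect about cancellation, and varies between laboratories. We will therefore process stored F2 seed identically and compare the number and width of replicated peaks.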